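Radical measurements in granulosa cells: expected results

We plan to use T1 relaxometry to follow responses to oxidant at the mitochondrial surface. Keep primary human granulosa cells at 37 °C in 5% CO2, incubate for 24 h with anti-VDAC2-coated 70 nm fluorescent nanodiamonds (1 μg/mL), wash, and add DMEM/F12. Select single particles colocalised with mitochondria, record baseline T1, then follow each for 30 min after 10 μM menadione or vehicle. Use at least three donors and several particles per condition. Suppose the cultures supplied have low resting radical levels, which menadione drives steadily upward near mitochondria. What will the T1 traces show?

I start with what sets T1. Unpaired electrons near a nanodiamond produce fluctuating magnetic fields that speed relaxation of its nitrogen-vacancy centres, so more nearby radicals mean a shorter T1. Menadione redox cycles to produce semiquinone and superoxide, and a low resting radical level leaves room to see that increase.

My first concern is location. The particles sense over only nanometres to tens of nanometres, and optical colocalisation cannot prove contact with a mitochondrion. Some could be in neighbouring endosomes and respond weakly. To erase the response, though, most would have to be isolated from the added radicals. With 24 hours for trafficking, antibody targeting and selection of colocalised particles, I expect variation in response size rather than its complete loss. Menadione also crosses membranes and generates radicals outside mitochondria.

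I also wonder whether something else could move T1. Each particle has its own surface spin background, but comparison with its own baseline largely handles that. Illumination or medium addition could cause drift, which the vehicle traces will reveal. Menadione itself has no unpaired electron, and at 10 μM in buffered medium it is unlikely to alter the diamond surface enough to reverse the radical signal. Conversion of superoxide to nonmagnetic hydrogen peroxide limits the signal, but the stated rise in radicals means production is outpacing removal.

I therefore expect T1 to start relatively long and fall progressively after menadione, while vehicle traces fluctuate around baseline. The earliest readings may overlap, with clearer separation later in the 30 minutes. Individual traces will be noisy and differ in magnitude, and the fall need not be linear, because added radicals contribute to the relaxation rate, 1/T1. Baseline-normalised T1 should drop below one, indicating a rising local radical load without identifying the species.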